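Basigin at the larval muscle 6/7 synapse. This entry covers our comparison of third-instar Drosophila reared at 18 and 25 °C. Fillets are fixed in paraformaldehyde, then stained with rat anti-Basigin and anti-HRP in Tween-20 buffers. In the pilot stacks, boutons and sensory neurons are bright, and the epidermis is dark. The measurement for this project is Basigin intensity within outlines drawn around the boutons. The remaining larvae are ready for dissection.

Keep the standard protocol. Fixing first causes trouble when the question concerns the epidermis, where Basigin can go undetected despite bright synapses. That work calls for 15 minutes of primary antibody on the live fillet. Here every measurement comes from neuromuscular junctions, which stain well after fixation.

1. Dissect both temperature groups in one session and fix in 4% paraformaldehyde for 18 minutes at room temperature. Matched handling keeps their intensities comparable.
2. Wash, permeabilize and block in the Tween-20 buffer used for the pilot. The rat antibody is reported to need this detergent in place of Triton X-100.
3. Incubate with anti-Basigin and anti-HRP as usual. The HRP channel lets you outline boutons independently of the signal being measured.
4. Add secondaries, wash and mount. Include a fillet without primary to show how much background the secondaries contribute.
5. Image both groups with identical settings, below saturation, so that brightness differences are preserved.

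Report the bouton values as planned, and draw no conclusion about epidermal expression from these slides.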